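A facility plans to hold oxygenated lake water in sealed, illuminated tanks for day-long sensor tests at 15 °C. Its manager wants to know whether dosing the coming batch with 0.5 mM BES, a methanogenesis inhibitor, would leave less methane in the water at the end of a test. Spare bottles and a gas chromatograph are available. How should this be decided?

An inhibitor is entering a system with several routes to one product. Its overall effect will combine every route it touches, which causes errors when that sum is assigned to one target. Nifedipine, for instance, can itself raise calcium in some cells, confusing estimates of the calcium channels it blocks. Likewise, BES can stimulate methane production in lake water, so attributing production to methanogens requires independent evidence, such as mcrA transcripts.

The manager, however, is asking for the sum. Stimulation may well occur, but it would be a real consequence of dosing and belongs in the answer.

A simple comparison therefore suffices. Fill triplicate treated and untreated bottles from that batch, incubate them for a day at tank light and temperature, and compare final concentrations. Recommend dosing only if the treated bottles contain usefully less methane.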